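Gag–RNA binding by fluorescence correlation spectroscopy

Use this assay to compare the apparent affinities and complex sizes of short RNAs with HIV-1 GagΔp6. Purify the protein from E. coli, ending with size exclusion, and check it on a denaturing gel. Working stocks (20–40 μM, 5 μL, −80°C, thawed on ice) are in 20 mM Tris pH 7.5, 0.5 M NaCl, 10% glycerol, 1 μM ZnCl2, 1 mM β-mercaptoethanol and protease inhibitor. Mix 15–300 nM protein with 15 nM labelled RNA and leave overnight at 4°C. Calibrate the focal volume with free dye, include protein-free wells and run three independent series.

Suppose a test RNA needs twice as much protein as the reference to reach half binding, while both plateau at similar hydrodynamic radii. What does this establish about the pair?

Let's start with the horizontal axis, which shows the protein we added. A denaturing gel can't tell us how much of it can bind. Some Gag may carry bacterial nucleic acid, and some zinc knuckles may oxidise overnight as the β-mercaptoethanol fades. Could that create our twofold gap? If only half the protein were active, both midpoints would double and their ratio would survive. We would need twice the active fraction in one titration, which is unlikely with the same preparation handled side by side.

Next we consider depletion. We have 15 nM RNA, and each molecule may bind several Gags, so free protein can fall well below total protein. With two Gags per complex, for example, half binding uses 15 nM, and midpoints of 50 and 100 nM become 35 and 85 nM free. With similar stoichiometry, depletion therefore compresses the difference while preserving the order.

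Now we look at the plateaus. Radius grows only as the cube root of mass for compact particles, so doubling the mass adds about 26%. Similar radii argue against one RNA building a much larger assembly, but could hide a modest difference in Gag number or shape.

So we can conclude that the test RNA has about twofold lower apparent affinity for GagΔp6 under these conditions and forms complexes of similar hydrodynamic size. That is the comparison the assay was built for, and it stands, although it doesn't give us intrinsic dissociation constants or prove identical stoichiometry.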